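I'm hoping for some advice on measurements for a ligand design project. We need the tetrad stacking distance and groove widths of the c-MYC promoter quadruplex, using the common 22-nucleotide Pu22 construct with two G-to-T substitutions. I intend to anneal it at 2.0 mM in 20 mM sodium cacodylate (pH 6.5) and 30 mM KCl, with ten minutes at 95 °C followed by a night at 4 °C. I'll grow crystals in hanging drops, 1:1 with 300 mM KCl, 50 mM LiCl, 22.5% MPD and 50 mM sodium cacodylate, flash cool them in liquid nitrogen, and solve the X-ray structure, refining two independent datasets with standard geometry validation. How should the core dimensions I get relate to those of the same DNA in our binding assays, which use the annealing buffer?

Let's start with what sets these dimensions. We have three stacked guanine tetrads with potassium ions between them. Hydrogen bonding, base stacking and ion coordination fix that core quite tightly, so a large change would require a different fold.

Could the drop cause one? We are adding substantial salt and MPD, and reduced water activity can push some quadruplexes, notably telomeric ones, from hybrid to parallel forms. But this modified Pu22 is already parallel in dilute potassium solution. Its substitutions favour a single guanine register, and its loops of one, two and one nucleotides strongly favour the propeller arrangement. Our 30 mM KCl is enough to support that fold, so extra potassium and MPD should stabilise what we already have. Lithium competes poorly for the channel. To change the answer, these conditions would have to overturn a strong preference, when they actually reinforce it.

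Next we should consider packing. Parallel quadruplexes often stack end to end in crystals, displacing the flanking bases that cap the outer tetrads in solution. Loops and individual phosphates can also shift, while cooling contracts the structure slightly. As rough estimates, we might see a tenth of an ångström in stacking distance and around an ångström in local phosphate-based groove widths. That matters for the details of a pocket but leaves the core essentially intact.

So we should expect the crystal's core dimensions to match those in the binding buffer closely: a parallel, three-tetrad structure with about 3.3–3.4 Å between tetrads and four grooves of broadly similar, medium width, three of them bridged by loops. We can use those measurements for ligand design, keeping one definition of groove width throughout and treating the loops and terminal bases as flexible.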